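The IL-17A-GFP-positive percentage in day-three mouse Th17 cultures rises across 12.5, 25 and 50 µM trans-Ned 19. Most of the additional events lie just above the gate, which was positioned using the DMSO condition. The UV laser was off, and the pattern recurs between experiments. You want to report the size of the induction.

**Possible cause:** Compound fluorescence can reach the GFP detector even without the UV laser, reliably lifting more negative cells past the DMSO boundary at higher doses.

**Remedy:** Repeat with wild-type Th17 cells given DMSO and 12.5, 25 and 50 µM, matching culture, washes and settings. Gate each reporter sample at the 99.5th percentile of its same-dose wild-type partner, and report the increase that remains. Evidence for this interference is limited to one laboratory, so overlay your wild-type histograms. Retain a common gate only if they show no shift.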